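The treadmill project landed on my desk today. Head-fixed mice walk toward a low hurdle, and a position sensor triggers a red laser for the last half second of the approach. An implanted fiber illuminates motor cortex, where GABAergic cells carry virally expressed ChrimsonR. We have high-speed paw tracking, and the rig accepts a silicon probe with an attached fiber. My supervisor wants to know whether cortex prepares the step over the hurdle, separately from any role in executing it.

I should use the sparsest train that shuts this cortex down, trying 10 Hz first, with 2 ms flashes at 635 nm and 2 mW out of the patch cable. A precise trigger only controls when the light stops. The tissue may stay inhibited much longer than ChrimsonR and GABA-A time constants suggest, particularly after a conventional 40 Hz train. A paw that clips the hurdle would then look like failed preparation even if I had disrupted execution. Ramping down helps with rebound, but I cannot assume it removes that ambiguity.

Since the starting recipe has a narrow evidence base, the probe goes in before any hurdle sessions. I need awake animals as long past injection as the walking cohort, and I will analyze contacts 200–300 µm below the fiber end. I will shuffle 5, 10, 20 and 40 Hz, around 20 repeats each, saving 4 s beforehand, the half-second train and several seconds afterward.

For each cell that the light suppresses, I will divide its firing rate in the train by its baseline rate and subtract that from one. Rasters will show whether it fires in the gaps, whether it overshoots, and when it returns to normal. That last measure matters especially because a step is so short. I will accept the lowest frequency giving almost full suppression only if recovery is brief compared with the step. Persistent silence sends me lower, while firing in the gaps sends me higher. Failing both ways, I will explore intensity and flash duration.

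If we extend this to the superior colliculus, I will recalibrate from 20 Hz. Driving both from our single laser would mean keeping the lower frequency, declaring incomplete silencing at the other site, and running single-area comparisons identically.

Some trains will also fall between hurdle trials. Stepping on the next trial should be normal, but only the spike data can show that approach and crossing were separated.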